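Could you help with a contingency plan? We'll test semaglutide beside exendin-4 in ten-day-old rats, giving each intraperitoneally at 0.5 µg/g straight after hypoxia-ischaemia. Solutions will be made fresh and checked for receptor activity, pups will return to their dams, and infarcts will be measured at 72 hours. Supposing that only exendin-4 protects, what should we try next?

Degraded peptide is most people's first thought, but your activity check covers that.

I would look at the decision to run two different agents at a single level. Each has its own range of good performance, and success with one says little about where the other's lies. Microbiologists meet this when a culture medium lets their reference Candida strain invade cells but holds back patient isolates, which then seem harmless. Your exendin-4 arm could give equally false comfort about the dose, leading you to reject semaglutide, or to raise it on the assumption that too little reaches the brain.

Check blood sugar first. In mouse pups with this injury, semaglutide at your dose can cause rapid, persistent hypoglycaemia and extra deaths while exendin-4 does not, which probably conceals protection. The evidence is thin, and rats need their own check. Take glucose readings from injured pups in every arm at baseline, 30 minutes, 2 hours and 24 hours. If they stay normal, investigate exposure and timing. If they fall, retest semaglutide once at 0.25 µg/g with oral glucose, initially 2 mg/g, against vehicle plus glucose, and verify that the readings recover.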